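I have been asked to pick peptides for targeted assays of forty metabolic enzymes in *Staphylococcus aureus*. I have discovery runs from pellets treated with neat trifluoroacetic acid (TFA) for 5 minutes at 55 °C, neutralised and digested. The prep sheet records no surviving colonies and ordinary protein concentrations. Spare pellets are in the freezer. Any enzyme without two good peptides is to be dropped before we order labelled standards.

A discovery list contains only what the preparation made available for digestion. In *S. aureus*, this TFA treatment can give only about a third as many peptides as bead-beating, even with complete killing and normal protein yield. I could end up dropping perfectly measurable enzymes.

Before ordering, I will split material from one culture into three TFA and three bead-beaten preparations. For the latter, I will heat 2 OD units in 500 µL of 2% SDS for 10 minutes at 95 °C, then beat with 0.1 mm silica beads for three 45-second cycles at 6.5 m/s, resting 90 seconds between them. The cleared lysate goes through SP3 magnetic-bead cleanup, reduction, alkylation and trypsin digestion.

I will run equal peptide loads identically, with match-between-runs off so that borrowed identifications cannot hide losses. Then I will compare fully cleaved peptides, precision and the fraction of encoded proteins with at least two peptides.

Evidence across strains is thin, so our gap may differ. Unless TFA reaches comparable depth, I will choose assay peptides from the bead-beaten runs.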